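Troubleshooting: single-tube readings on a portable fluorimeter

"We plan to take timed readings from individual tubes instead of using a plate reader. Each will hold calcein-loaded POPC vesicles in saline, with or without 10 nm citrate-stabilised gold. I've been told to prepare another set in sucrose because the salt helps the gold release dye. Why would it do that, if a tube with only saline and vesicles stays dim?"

The mechanism is unsettled, but the effect is clear. This gold and NaCl together make fluid phosphocholine vesicles leak rapidly, and either alone causes negligible release. That holds in a tube just as in a well. Your dim tube lacks one of the two partners, so it cannot tell you what they do together.

One proposal is that ions stiffen the bilayer, so that adsorbing gold opens brief defects where it would otherwise bend the membrane. Another is that salt screens charges and makes gold aggregate or stick more strongly, perhaps assisted by an osmotic imbalance. Leaving out NaCl reveals the dependence on the medium under either explanation.

1. Prepare one batch of vesicles containing 50 mM calcein in 3 mM citrate, pH 6.5.
2. Separate them from free dye by gel filtration into 500 mM sucrose with 3 mM citrate.
3. Make up that sucrose medium and your saline, for example buffered 100 mM NaCl. Measure the loading solution's osmolarity and adjust both media to it, which separates ionic effects from osmotic ones.
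4. Set out twelve tubes at 250 μM lipid, six per medium. Add equal gold doses to three of each six and the same volume of particle-free diluent to the rest.
5. Stagger the additions so that all tubes are read at the same elapsed times. Use the channel suited to 494 nm excitation and 514 nm emission.
6. After the final reading, add 10% (v/v) Triton X-100, wait 30 minutes and measure the maximum.
7. For each medium, calculate percentage release as 100 × (reading with gold − reading without gold) / maximum.

Expect only the tubes containing both gold and saline to brighten appreciably before the detergent. Report that pattern as NaCl-dependent leakage by the gold, and give the saline and sucrose time courses together.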